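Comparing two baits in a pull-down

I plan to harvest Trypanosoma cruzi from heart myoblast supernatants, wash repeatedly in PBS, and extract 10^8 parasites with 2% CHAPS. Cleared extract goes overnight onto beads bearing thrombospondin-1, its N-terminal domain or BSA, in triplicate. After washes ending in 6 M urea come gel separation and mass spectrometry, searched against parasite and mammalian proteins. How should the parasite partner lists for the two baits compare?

The obvious expectation is that the N-terminal domain's partners will be largely a subset of those for full-length thrombospondin-1. The whole protein contains that domain, along with repeats and a C-terminal region that can recruit others. Washing in 6 M urea should leave short lists, biased towards very tightly retained proteins.

Could myoblast or serum proteins masquerade as parasite partners? Some may survive the PBS washes and bind the baits, but to enter the parasite lists they would have to be misidentified. You are searching both sets of sequences, and even conserved proteins such as tubulin normally yield peptides that distinguish trypanosome from mammal. Assigning hits by parasite-specific peptides handles that, while the BSA beads identify general stickiness.

The expectation therefore holds. Among reproducible hits enriched over BSA, look for a shared set, pointing to the N-terminal domain, and possibly extra proteins with the full-length bait, pointing to other regions or the intact trimer. The domain alone should bring down few that are unique.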